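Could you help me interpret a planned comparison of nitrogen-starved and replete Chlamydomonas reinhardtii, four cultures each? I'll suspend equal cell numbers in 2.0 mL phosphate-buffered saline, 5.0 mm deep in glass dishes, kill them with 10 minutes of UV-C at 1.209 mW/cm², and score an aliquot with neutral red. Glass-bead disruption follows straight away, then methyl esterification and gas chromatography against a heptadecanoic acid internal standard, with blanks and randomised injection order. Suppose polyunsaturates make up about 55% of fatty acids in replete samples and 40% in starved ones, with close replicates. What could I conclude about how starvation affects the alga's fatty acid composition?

Let's start with what the chromatograph sees: intact fatty acyl chains, converted to methyl esters, from membranes and storage oil alike. An oxidised chain drops out of its usual peak, and the internal standard cannot reveal that loss. So we should ask whether the UV-C could create this gap if starvation had changed nothing.

Our dose is about 0.73 J/cm², which is amply lethal, and starved cells, with less pigment, might respond differently. But to move from 55% to 40% by destruction alone, we would need to lose about 45% of the polyunsaturated chains in the starved samples while sparing the replete ones. Their double bonds are unconjugated and barely absorb at 254 nm, where nucleic acids, proteins and pigments take most of the light. Some indirect peroxidation is possible, but killing requires damage to only a tiny fraction of a cell's molecules. With ten minutes of exposure and immediate processing, we would expect small losses, far short of that figure. Lipases in dying cells have little time too, and they release chains without removing double bonds. Without a starvation effect, we should therefore see similar profiles.

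Next, we should remember that a percentage responds to its denominator. Starved Chlamydomonas accumulates triacylglycerol relatively rich in 16:0 and 18:1 while dismantling highly unsaturated chloroplast membranes. Both changes lower the polyunsaturated share, but adding roughly 38% more total fatty acid, all saturated or monounsaturated, would give 40% without losing a single polyunsaturated chain.

We can conclude that nitrogen starvation lowered the polyunsaturated share of total fatty acids by about 15 percentage points under these conditions, consistent with oil accumulation and membrane remodelling. The UV step does not undermine that reading. To say whether polyunsaturates also fell in absolute amount, we can use the heptadecanoic acid standard and cell counts to calculate amounts per cell.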